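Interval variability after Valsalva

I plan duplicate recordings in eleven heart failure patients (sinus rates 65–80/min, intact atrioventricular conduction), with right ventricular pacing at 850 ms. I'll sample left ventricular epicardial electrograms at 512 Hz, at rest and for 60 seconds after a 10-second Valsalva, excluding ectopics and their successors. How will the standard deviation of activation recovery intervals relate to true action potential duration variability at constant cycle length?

An activation recovery interval runs from the steepest downstroke of the local unipolar QRS to the steepest upstroke of the T wave, and it tracks local action potential duration well. Because each beat is timed from its own local activation, a variable conduction delay from the pacing site shifts both markers together and largely cancels. Sampling at 512 Hz gives steps of about 2 ms, adding roughly 0.8 ms of error in quadrature, with some more from T-wave noise.

Action potential duration also depends on the preceding cycle lengths, so the method needs the pacemaker to control every beat. It can do that only while it outruns the sinus node. Pacing at 850 ms is about 71/min, and your patients have sinus rates of 65–80/min with intact conduction. Those above 71/min will break through even at rest. Valsalva raises the rate during strain and just after release, so the slower patients may break through too, even with the blunted reflexes of heart failure.

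You will therefore record a mixture of paced, fused and conducted sinus beats. Their cycle lengths will differ, which changes action potential duration, and their activation sequences will differ, which changes electrogram shape and local repolarization. Excluding ectopics won't remove normal sinus beats, and keeping only paced beats leaves few data that still carry the influence of earlier cycles.

The standard deviation will probably overestimate variability at constant cycle length, potentially by more than the few milliseconds you are trying to measure. An increase after Valsalva could simply reflect lost rate control, and it could recur in both duplicates.

Pace comfortably above each patient's peak Valsalva rate, for example at 500–600 ms if clinically tolerated. Allow a few minutes for adaptation, and confirm uninterrupted capture with constant QRS morphology. The standard deviation should then be a good, slightly high estimate of the true variability.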